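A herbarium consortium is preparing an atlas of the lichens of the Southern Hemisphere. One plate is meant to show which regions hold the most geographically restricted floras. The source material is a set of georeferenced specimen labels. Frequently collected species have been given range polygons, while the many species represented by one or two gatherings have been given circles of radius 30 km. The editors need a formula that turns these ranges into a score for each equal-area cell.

Suppose each species spreads one unit of importance evenly across its range A. Its weight at any occupied place is then 1/A.

Now consider a lichen that really occupies 100,000 km² but was gathered once. Its mapped area is π × 30², or 2,827 km². Its local weight is therefore 35 times too high, and all of it lands where the collector stopped. One expedition yields many such species, so their errors stack into an apparent hotspot.

We need weights that barely distinguish unreliable small areas but approach 1/A for large ones. The form w = 1/(A + c) does this, making the inflation (100,000 + c)/(2,827 + c). Setting c to one circle leaves about 18. Only a constant comparable to the plausible true range removes most of it, with 60,000 km² leaving 2.5.

As c grows further, weights equalize and their sum merely tracks species richness. True ranges are unknown, so algebra cannot settle the compromise. Start at 60,000, compare maps from zero to 120,000 km² in wide steps, and adopt the least damping that fades circle-sized spots while preserving well-established small centers.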